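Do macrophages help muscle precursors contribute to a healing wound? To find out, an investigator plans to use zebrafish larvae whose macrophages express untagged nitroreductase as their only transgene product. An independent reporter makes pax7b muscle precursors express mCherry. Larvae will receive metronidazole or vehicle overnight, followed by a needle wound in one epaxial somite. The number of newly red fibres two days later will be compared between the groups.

Before counting labelled fibres in an ablation experiment, ask what the dying cells contain. When precursors carrying red-tagged nitroreductase are killed and the muscle is then wounded, fibres turn red rapidly and transiently. Counting those fibres overstates the precursor contribution, so such experiments require early, fading label to be tracked and reported apart.

Here the cells being killed are macrophages that make no fluorescent protein. They have no red label to pass on. The mCherry belongs to a separate population, which lacks nitroreductase and is not the target of the drug. The ordinary count of newly red fibres is therefore appropriate, and it proceeds as follows.

1. Divide siblings between metronidazole and vehicle, and handle the groups alike. Confirm macrophage depletion in spare larvae with an independent stain, since the red channel does not report on those cells.

2. Take a 3D stack of the target somite in each larva before injury. Many superficial fibres can already be red, and this image keeps them out of the result.

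3. Make a wound of consistent size and position, because the amount of damage affects how much repair is needed. House the larvae singly so that their images can be paired.

4. Two days later, image the same somite with the same laser power, gain and slice spacing.

5. With the treatment concealed from the scorer, count the fibres that have become red since the first stack. Follow each through the slices so that it is counted once.

6. Compare the groups, using each larva as one observation.

The count measures what the labelled precursors supply and does not capture total repair. Within that limit, no separate tally of transient fibres is needed. Use the two-day counts as they stand, and read a lower count in depleted larvae as a reduced contribution from pax7b precursors.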